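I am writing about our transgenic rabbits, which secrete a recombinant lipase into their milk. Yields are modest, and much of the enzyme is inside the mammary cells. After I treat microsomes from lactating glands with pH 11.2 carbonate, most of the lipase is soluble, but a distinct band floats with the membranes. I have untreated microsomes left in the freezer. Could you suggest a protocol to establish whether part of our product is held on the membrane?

When microsomes are loaded with casein, a minor share of their soluble contents can survive carbonate extraction and float with the membranes. Reinforcing the carbonate with saponin, DTT and 1 M KCl does not eliminate this. Your band could thus be unextracted cargo, and the useful test is to perforate the vesicles while dissociating their casein micelles.

1. Make the extraction buffer, which matters most. It contains 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Extra Tween risks detaching bound protein. Use protease inhibitors and stay at 4°C throughout.
2. Bring 100 µg of microsomal protein to 250 µl by a five- to tenfold dilution in it, and leave for 30 minutes.
3. Sediment at 110,000 g for an hour, reserving the supernatant. Wash for 15 minutes with 10 mM HEPES pH 7.4 and sediment again.
4. Take up the membranes in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Adjust to 60% sucrose with 1.5 ml of an 80% stock in that buffer.
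5. Cover with 2 ml of 40% sucrose, then 0.5 ml of 10%, and run for 15 hours at 35,000 g.
6. Draw off 1 ml fractions from above, of which the first three hold the membranes. Probe all fractions, the pellet and the supernatant, with unpermeabilised microsomes processed in parallel.

Support for this approach is limited to qualitative work on rat tissue, so your controls must validate it for rabbits and lipase. Look for floating calnexin and practically complete release of protein disulfide isomerase, whose retention would mean the lumen has not emptied. If both pass, floating lipase is evidence of membrane association, either direct or through a partner. If the lipase washes out, weak binding in the living cell is still possible.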